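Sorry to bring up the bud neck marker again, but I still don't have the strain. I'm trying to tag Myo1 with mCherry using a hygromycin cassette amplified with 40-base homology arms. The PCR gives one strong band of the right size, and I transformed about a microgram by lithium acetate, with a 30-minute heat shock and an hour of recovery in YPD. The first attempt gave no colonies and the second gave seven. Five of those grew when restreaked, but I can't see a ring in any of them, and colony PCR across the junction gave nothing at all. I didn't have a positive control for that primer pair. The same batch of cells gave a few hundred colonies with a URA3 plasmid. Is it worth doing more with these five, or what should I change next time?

I'd give the five one more PCR, but start a new transformation now. My best bet is that short recovery and short homology arms left you with very few integrants, and these five have the cassette elsewhere. A few hundred plasmid colonies is also low if you used 100 ng or more, since integration is far less efficient.

The blank PCR doesn't yet tell you much. Make clean genomic DNA from the five and the parent, and use primers flanking the insertion site, with enough extension time for the whole cassette. The parent should give a short band, which is your control. Discard any clone that gives the same band. If it shifts or disappears, amplify and sequence the junction, then look again at budded, log-phase cells in synthetic medium, using a z-stack and exposures of 500 ms or more. Myo1-mCherry can be faint.

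Before repeating, check that the forward arm ends just before the stop codon and reads in frame into mCherry. Then harvest cells at an OD600 of 0.6 to 0.8, and use about 100 million with 3 to 5 µg of product, fresh PEG and freshly boiled carrier DNA. Heat shock for 40 minutes at 42°C. Most importantly, recover for three to four hours in YPD so that resistance is expressed before plating on 200 to 300 µg/ml hygromycin. I'd also plate half on plain YPD and replica plate it the next day. Restreak a dozen colonies and screen directly for rings.

If that fails, lengthen the arms to 60 bases, or a few hundred by fusion PCR. Easier still, borrow a Myo1-mCherry strain and amplify its tag and marker with about 300 bp on either side, which also gives you a positive control for both PCR and imaging.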